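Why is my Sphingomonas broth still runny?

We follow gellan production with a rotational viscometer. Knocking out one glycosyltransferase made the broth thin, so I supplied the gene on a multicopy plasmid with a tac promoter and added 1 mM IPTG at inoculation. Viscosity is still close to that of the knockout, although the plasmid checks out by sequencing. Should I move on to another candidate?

First measure a culture without IPTG. Multicopy tac constructs leak, sometimes enough to restore polymer, while an overdose of transferase may leave broth as thin as the knockout's. If uninduced broth consistently regains viscosity and the empty-vector knockout does not, you have complementation.

Also give 1 mM IPTG to wild type carrying your plasmid and wild type carrying empty vector, comparing them at matched growth phase and density. If your plasmid thins the broth or delays growth, your original negative is uninterpretable. This effect is sparsely documented, so let those flasks decide whether it applies.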